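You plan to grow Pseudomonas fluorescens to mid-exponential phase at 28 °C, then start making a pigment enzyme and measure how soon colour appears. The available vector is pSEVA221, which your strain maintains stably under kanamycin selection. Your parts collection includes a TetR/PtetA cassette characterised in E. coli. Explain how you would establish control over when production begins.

Model answer. Plasmid loss is the obvious worry, but the strain maintains this vector stably. What remains unverified is the inactive starting state, and nominally inactive parts often do substantial work. A supposedly dead mutant of the kinase LKB1 can still restore gene expression, probably because a little activity suffices. Here, enzyme made before induction would build up pigment early and shorten the apparent delay.

In the related P. putida, an E. coli TetR/PtetA cassette on this backbone can be almost fully on without inducer. The cause is unknown and laboratories' results with Tet designs vary, so failure in P. fluorescens is a suspicion to test.

I would put GFP in the exact cassette and backbone and run cytometry in both hosts, with zero and full inducer, at zero, one and two hours. I would adopt it only if the peaks separated and uninduced cells stayed near empty-vector cells. Otherwise I would retune or replace the regulator.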